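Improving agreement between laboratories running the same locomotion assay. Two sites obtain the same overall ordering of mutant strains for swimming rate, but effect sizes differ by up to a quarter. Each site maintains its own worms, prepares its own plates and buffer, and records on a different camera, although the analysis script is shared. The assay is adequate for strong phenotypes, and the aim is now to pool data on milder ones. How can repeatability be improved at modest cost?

Start by standardising worm age, temperature and time in liquid, the likeliest sources of a difference this size. Have both sites thaw the same frozen stocks and grow three unstarved generations at 20 °C on the same bacteria and plate recipe. Assay adults 24 hours after L4, free of carried-over food, in a fixed volume of M9, allowing one minute to settle and recording for one minute. Measure temperature in the liquid with the lamp on, and match it within 1 °C.

Check the cameras too, since a shared script can miscount fast bends at low frame rates. Use the same rate, at least 30 frames per second, and similar pixels per worm. Hand-scoring ten exchanged videos from each site will expose a recording bias in an afternoon.

Then run wild type, one mild mutant and one strong mutant at both sites, with about 20 worms each on three days. If the gap persists, swap plates and buffer, and supply both sites from one batch if the effect follows them. Otherwise, have one operator visit to compare handling.

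For pooling, test every strain at both sites with same-day wild type, and model log swimming rate with genotype, site, their interaction and a random day effect. Extra days usually help more than extra worms, and will show whether the remaining gap exceeds ordinary daily variation.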